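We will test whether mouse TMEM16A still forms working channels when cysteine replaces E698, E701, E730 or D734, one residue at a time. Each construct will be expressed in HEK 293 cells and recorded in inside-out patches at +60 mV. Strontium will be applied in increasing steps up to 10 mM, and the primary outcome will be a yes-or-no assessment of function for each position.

Functional D734C channels stay shut in 10 mM strontium but open robustly in millimolar cadmium, an ion roughly a thousand times less potent than calcium on wildtype. Scoring on strontium alone would therefore produce a false negative. Every unresponsive patch will next receive chelator-free 10 mM CdCl₂, in 140 mM NaCl and 10 mM HEPES at pH 7.2, on its cytoplasmic side at +60 mV. Constructs that remain silent will be entered as undetermined. Those with a cadmium current that disappears on washing will be entered as functional, with impaired strontium activation.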